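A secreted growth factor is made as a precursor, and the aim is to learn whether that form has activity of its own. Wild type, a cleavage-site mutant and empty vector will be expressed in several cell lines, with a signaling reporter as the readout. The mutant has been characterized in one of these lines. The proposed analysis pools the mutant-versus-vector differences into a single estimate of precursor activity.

Each line must qualify separately before pooling. For every host, C-terminally tagged wild type and mutant will be expressed side by side, and their media compared on one reducing blot with an antibody to the tag. Mature-sized protein in both lanes will indicate incomplete blocking. Where it appears, we will begin by trying a scan of the complete precursor, mature domain included, for backup convertase motifs, which are two arginines with two intervening residues.

One validation is insufficient because the host can matter. GDF15 R193A raises precursor and lowers mature protein in the medium of three colorectal lines, yet a fourth, Caco-2, still produces a mature-sized band. Its generality to other precursors is unsettled, so unchecked lines will be presumed capable of releasing mature protein.

Will these steps guarantee a precursor-only reagent? They will not. A tagged mature-sized band does dependably show that the construct is being cut, whereas the scan is an inexpensive attempt that only nominates sites.

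The pooled estimate will include only lines with negligible mature protein from the mutant. All others will be reported separately as effects of the construct.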